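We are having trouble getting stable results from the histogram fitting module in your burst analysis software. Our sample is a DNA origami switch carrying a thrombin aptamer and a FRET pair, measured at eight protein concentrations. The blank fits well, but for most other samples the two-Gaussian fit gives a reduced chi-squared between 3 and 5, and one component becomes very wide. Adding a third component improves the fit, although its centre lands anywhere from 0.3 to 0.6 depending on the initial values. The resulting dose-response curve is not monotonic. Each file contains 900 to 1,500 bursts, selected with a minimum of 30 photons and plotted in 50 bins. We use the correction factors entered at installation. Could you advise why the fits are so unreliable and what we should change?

The likeliest cause is that the fit has too much freedom for the data. At 30 photons, shot noise alone gives a width of up to 0.09, and your bins average only 18 to 30 bursts. Overlapping components can therefore trade width for area, and a wandering third component is not evidence of a third state.

Please fit all eight files with two components whose centres and widths are shared, leaving only the amplitudes free. Alternatively, fix those values from the blank and a saturating sample. Raise the threshold to about 50 photons, aim for at least 3,000 bursts, and use 25 to 30 bins or an unbinned maximum likelihood fit of exported values.

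If residuals remain between the peaks, suspect acceptor bleaching, coincident molecules or switching during bursts. Stoichiometry and bleaching filters address the first if you have alternating excitation, and threefold dilution tests the second. Burst variance analysis can then reveal switching.

Protein and origami together may also produce intermediate background that a blank cannot reveal. To check, add thrombin to the labelled aptamer without origami and to a nonbinding switch. Only if the density requires origami and persists regardless of sequence and dose, fit it with a fixed area and exclude it from the response.

Please also remeasure leakage, direct excitation and gamma for your dyes, and estimate background for each file. Outdated factors mainly shift peaks, but background that rises with thrombin can distort the curve.

As a quick check, plot the fraction of bursts above one fixed FRET threshold. If that is monotonic, the fitting was responsible. Otherwise, repeat with fresh dilutions in low-binding tubes, measured in random order.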